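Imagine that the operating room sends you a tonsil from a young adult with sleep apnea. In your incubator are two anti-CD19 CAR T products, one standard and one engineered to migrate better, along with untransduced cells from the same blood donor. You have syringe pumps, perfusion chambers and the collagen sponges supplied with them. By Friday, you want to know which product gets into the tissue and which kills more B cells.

Your biggest decision is how to hold the tissue, and the answer is 0.5% agarose. Between sponges, lymphocytes drift out into the medium, probably because little anchors them, and viability drops. You would be losing the very cells you hoped to watch being killed.

So cut four 3 mm cubes per chamber, and analyze matching pieces fresh for cell number, viability and subsets. Cast each set of four in 300 µL of the agarose at 40 °C, with no sponges. Once it sets, seat it between the two adaptors and add 10 mL of medium. Push and pull 3 mL at 1 mL/min, resting five seconds between strokes.

Now, you may object that T cells cannot fit through agarose pores. Yet some do arrive, and they deplete B cells within about two days. We don't know whether they cross the gel or find gaps. Leave it on.

After 24 hours, add CFSE-labeled T cells to the medium, giving each product and the untransduced control separate chambers. For a 1:1 ratio, multiply total tissue cells by the B cell fraction. If your cubes hold ten million cells and half are B cells, add five million. Measure both numbers, because tonsil is often rich in B cells.

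Harvest 48 hours later. Dissociate two cubes for Annexin V/DAPI flow cytometry with lineage markers, and judge killing against the untransduced chamber. Section the other two, because cytometry also counts cells stuck outside. Expect a couple of labeled cells per hundred at best, and don't assume that more entry means more killing.

Finally, calculate retention as tissue cells divided by cells in tissue plus medium, and normalize viability and subsets to the fresh pieces. Tonsil lasts less well than lymph node, and natural killer cells may decline. The evidence is thin, so pilot both mounts yourselves, and don't read the result as a forecast for patients.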